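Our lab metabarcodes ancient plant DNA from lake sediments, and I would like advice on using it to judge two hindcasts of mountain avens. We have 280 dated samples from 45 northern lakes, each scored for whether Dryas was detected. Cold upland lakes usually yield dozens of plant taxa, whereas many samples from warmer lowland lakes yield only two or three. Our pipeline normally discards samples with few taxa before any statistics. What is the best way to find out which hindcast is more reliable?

Recover the discarded samples first, because that quality filter also selects habitat. Your taxon-rich samples come from cold uplands, where the models probably predict Dryas whether or not you detected it. The lowland samples supply the easy correct negatives, plus some detections the models miss. Removing them can push specificity, AUC and the true skill statistic (TSS) down and sensitivity and precision up, even though the remaining non-detections are more trustworthy. The filter is therefore most useful for asking whether your comparison is stable.

1. Lock each suitability threshold using present-day records. Match each sample to all time slices within its age uncertainty, and verify that these cores did not inform either training range.
2. Split the samples into detections and non-detections. Within each group, find the percentage of rich and of poor samples predicted suitable. An excess among rich non-detections means filtering will cost specificity, and an excess among rich detections means it will add sensitivity. Do this before interpreting anything, since the evidence from fossils is slim and may not carry over to your DNA.
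3. Evaluate the full set, then require one more taxon per round, up to roughly five or ten. Stop when either group becomes sparse. Record group sizes and prevalence every round.
4. Tally true and false positives (TP, FP) and negatives (TN, FN). Sensitivity is TP/(TP+FN) and specificity is TN/(TN+FP). Add them and subtract one for TSS. Precision is TP/(TP+FP), Sørensen is 2TP/(2TP+FP+FN), and F2 is 5TP/(5TP+FP+4FN).
5. Compare the hindcasts within rounds, giving priority to sensitivity, F2 and Sørensen, as good libraries still miss plants. Gains in precision, F2 or Sørensen between rounds may only reflect growing prevalence.
6. Make sure the leader is not simply predicting too much ground. Inspect its modern fit and its sediment TSS and AUC, and score a map with Dryas everywhere for reference.

Trust a preference that lasts through the rounds. If it flips, report the comparison as unresolved.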